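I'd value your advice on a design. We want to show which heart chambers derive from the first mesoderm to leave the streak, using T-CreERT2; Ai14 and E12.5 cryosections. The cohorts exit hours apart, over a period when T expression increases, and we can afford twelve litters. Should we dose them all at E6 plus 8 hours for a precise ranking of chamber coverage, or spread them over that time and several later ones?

Ranking by coverage assumes that every group is equally easy to mark. When the marking agent lingers and susceptibility grows, the latecomers may collect the most label, and extra replicates only make the wrong ranking more convincing.

In your embryos, tamoxifen stays active for at least a day. Ventricular progenitors leave under weak T, and atrial and outflow progenitors under stronger T, which probably explains why an early dose gives about 30% ventricular coverage and close to 90% in the others. Your first design would suggest that the ventricles come last. Moving that dose to E5 yields only sparse label.

Spread the litters. Coverage reflects driver strength as well as timing, but cells that have already left and lost their Cre can't respond to a later dose. You can therefore recognise the earliest cohort by its being the first to lose label.

Mate for two hours, count that as E0, and stage parallel litters by morphology. Give about 0.08 mg/g at E6 plus 8 hours, E7 plus 7 hours, or E7 plus 11 hours. The middle time should largely spare the ventricles while still marking atria and outflow tract, and the last should bring those down to a fifth or less. Divide labelled area by total myocardial area for each chamber, compare within each heart, and report the order in which chambers drop out.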